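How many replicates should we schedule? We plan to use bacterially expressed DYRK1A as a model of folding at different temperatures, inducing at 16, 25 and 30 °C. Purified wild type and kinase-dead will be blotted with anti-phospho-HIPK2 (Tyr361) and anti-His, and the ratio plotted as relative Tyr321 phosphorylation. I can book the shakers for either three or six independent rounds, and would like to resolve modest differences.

Before counting rounds, look at what connects your ratio to its axis label. The only link to that particular residue is a control in which all autophosphorylation stops. Such a control cannot separate the intended signal from others that depend on the same activity. Any unwanted contribution returns in every replicate, so more rounds just give tighter error bars around a mixture.

For you, a temperature effect on other tyrosines could be read as a change at Tyr321, and the loop's contribution could be overstated throughout. Although the HIPK2 epitope is similar and others use it this way, the antibody still reacts with DYRK1A-Y321F from bacteria, probably at other autophosphorylated tyrosines. How much of the wild-type band arises off-site isn't known. A blank kinase-dead lane supports tyrosine autophosphorylation and cannot locate it.

Give your first booking to a pilot with wild type, kinase-dead and Y321F at each temperature. Try other candidate antibodies alongside a general phosphotyrosine antibody, looking for one that misses Y321F even though the mutant remains phosphorylated elsewhere. Don't correct the present antibody by subtracting the Y321F signal, because the substitution can itself alter activity.

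If evidence of active folding is all you need, keep the HIPK2 antibody and relabel the axis as its autophosphorylation signal per total protein. Then choose three or six rounds from the culture-to-culture scatter of whichever readout you adopt.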